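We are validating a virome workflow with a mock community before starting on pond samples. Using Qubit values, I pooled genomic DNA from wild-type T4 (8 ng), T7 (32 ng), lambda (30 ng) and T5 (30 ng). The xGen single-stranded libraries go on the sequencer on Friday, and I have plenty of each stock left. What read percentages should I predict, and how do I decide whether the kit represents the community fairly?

Expect T4 at around 20% of reads, well above its nominal 8%. Its cytosines are hydroxymethylated and glucosylated, and Qubit appears to under-read such DNA about threefold, so you probably added nearer 24 ng. People often expect this DNA to drop out, but that severe loss occurs with multiple displacement amplification. Single-stranded ligation recovers it fairly well, and better than tagmentation, so keep your kit.

1. Make sure each stock is thoroughly purified, because RNA and free nucleotides inflate absorbance.
2. Measure every stock by both absorbance and Qubit, and divide the first concentration by the second.
3. Divide each ratio by the typical ratio of your three ordinary stocks to get a correction, k. Until you have measurements, use 3 for T4 and 1 for the rest.
4. Predict each read share as k × m / Σ(k × m), where m is the Qubit mass. Your corrected masses are 24, 32, 30 and 30 ng, totaling 116 ng. That gives about 21% T4, 28% T7 and 26% each for lambda and T5. Divide by genome length and renormalize only if you want genome-copy shares.
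5. Compare the mapped reads with these figures. A T4 excess that matches them points to quantification error and should not count against the kit.
6. To test for remaining library bias, sequence two pools balanced by absorbance, one with wild-type T4 and one with a less modified counterpart. Apply no k to either. Pool clean modified stocks by absorbance in future mocks too.

Treat the prediction as approximate. Fully modified T4 may still suffer a library penalty of about twofold, so 21% could be high. Dye interference is an inference from limited evidence, mostly on this one phage, and absorbance is itself imperfect, which makes your own paired readings worth taking.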